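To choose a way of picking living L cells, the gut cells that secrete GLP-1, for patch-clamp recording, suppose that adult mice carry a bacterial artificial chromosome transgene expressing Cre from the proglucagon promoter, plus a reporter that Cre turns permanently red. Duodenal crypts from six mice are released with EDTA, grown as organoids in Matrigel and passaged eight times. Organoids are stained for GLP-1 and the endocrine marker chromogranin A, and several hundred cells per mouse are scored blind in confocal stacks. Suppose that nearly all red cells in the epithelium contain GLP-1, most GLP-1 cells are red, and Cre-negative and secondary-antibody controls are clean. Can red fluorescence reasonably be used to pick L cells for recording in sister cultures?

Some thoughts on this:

Permanent labelling records that a cell or its ancestor once expressed Cre, so red cells could in principle have stopped making GLP-1. Gut endocrine cells do change their hormones as they mature, and recombination in a stem cell could produce whole red clones over eight passages. Either process, if common, would leave many red cells without GLP-1. We find that nearly all contain it, at the passage we intend to use, so neither matters much here. The same observation answers the worry that the transgene is active in the wrong cells.

Could the agreement itself be false? Autofluorescence or stray secondary antibody might make a cell appear doubly labelled, but the Cre-negative and secondary-antibody controls are clean. Dead material in an organoid's lumen can glow, yet the scored cells lie in the epithelium, where we would be choosing intact cells to patch. Confocal stacks separate overlapping neighbours, and blind scoring of several hundred cells from each of six mice makes observer bias or one lucky culture an unlikely explanation.

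We might also miss real L cells, because recombination and maturation of the red protein take time, and the youngest could still be dark. Most GLP-1 cells are red, however, so we would be sampling from the bulk of the population. For patching, what matters most is whether a chosen cell is an L cell, and overlooking a minority does not undermine that.

Finally, the staining describes fixed organoids, while we would record from living sisters. They share the same origin, passage history and growth conditions, and the reporter fluoresces without staining, so there is no evident reason for its meaning to change between wells. Duodenal L cells often contain other hormones as well, but that is normal biology and does not make them wrongly identified.

Red fluorescence is a sound way to pick L cells in these sister cultures, and we can go ahead with the recordings with a high degree of confidence.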